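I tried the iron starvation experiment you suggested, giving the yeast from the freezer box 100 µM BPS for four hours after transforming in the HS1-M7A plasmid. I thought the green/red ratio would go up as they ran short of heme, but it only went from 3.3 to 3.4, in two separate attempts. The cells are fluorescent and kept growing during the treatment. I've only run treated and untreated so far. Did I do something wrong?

Probably not. A change from 3.3 to 3.4 is essentially no change, but those two samples can't tell you whether heme stayed the same or the sensor missed the drop. That takes empty and full controls, which the experiment needed from the start.

My first suspicion is that four hours of BPS wasn't enough. It blocks iron uptake, but yeast have vacuolar stores, and existing heme takes time to dilute out, which fits with your cells still growing. A close second is that M7A, which binds heme fairly weakly, is already almost empty in this strain, so its ratio can't rise. Find out exactly what the freezer stock is, since both background and mutations matter. Strains with a working HAP1 gene, such as W303, keep little free heme and often leave M7A empty, whereas BY4741 and its S288C relatives have defective HAP1 and usually leave it partly bound. Less likely, autofluorescence is flattening the ratio.

You can separate these in one run. Grow untreated cells, cells with 500 µM succinylacetone overnight to block heme synthesis, and cells with 100 µM BPS for 4, 8 and about 16 hours. Use selective medium and dilute so that all are harvested at an OD600 of 0.4 to 0.8. For the full control, incubate some untreated cells in buffer with 100 µg/mL digitonin, 1 mM ascorbate and 50 µM hemin for 30 minutes at 30 °C, then wash. Include cells without the sensor, and subtract their signal from each channel before dividing.

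If succinylacetone raises the ratio well above 3.3, the sensor has room to respond and you need longer BPS treatment, or 200 µM. If it stays near 3.3 while hemin drops it sharply, the sensor was already empty, and you should switch to the tighter-binding original HS1. If neither control moves it, check your optical settings and plasmid, and that both signals are several times background.

Wash the cells before reading, because BPS forms a red iron complex that absorbs green light. If longer treatment still does nothing despite good controls, check FET3 induction by qPCR to confirm iron starvation, and try low-iron medium if it is weak.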